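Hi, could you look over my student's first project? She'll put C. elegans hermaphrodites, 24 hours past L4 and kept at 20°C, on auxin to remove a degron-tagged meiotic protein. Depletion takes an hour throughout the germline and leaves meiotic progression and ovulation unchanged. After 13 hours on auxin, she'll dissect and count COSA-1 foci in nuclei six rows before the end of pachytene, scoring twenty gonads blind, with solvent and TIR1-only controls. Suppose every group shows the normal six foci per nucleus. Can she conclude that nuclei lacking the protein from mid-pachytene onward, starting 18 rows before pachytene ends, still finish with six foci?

The conclusion depends on where the scored nuclei were when the protein disappeared. Thirteen hours on auxin, less one for depletion, leaves twelve hours without it. At the usual rule of thumb of one row per hour, nuclei scored six rows from the end of pachytene lost it eighteen rows from the end, just as she intends.

Slow depletion and auxin-induced stalling are excluded by what you describe, and her controls and blinding cover drug effects and scoring bias. Apoptosis could remove abnormal nuclei, but much of that culling occurs around pachytene exit, so it is unlikely to hide a general defect in twenty gonads.

The speed is less secure. Unchanged progression means that nuclei move at their normal rate, without telling us what that is. As I recall it, one row per hour is a rough average that varies with age and position, and her timing allows no margin on the slow side. If the rate here were half a row per hour, as an illustration, the scored nuclei would have lost the protein only twelve rows from the end. That is around late pachytene, when bright COSA-1 foci are appearing or already established. A protein needed in mid-pachytene to designate crossovers, but dispensable afterwards, would then have done its job, and every group would show six foci. None of her controls would reveal this.

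Longer exposure removes most of that ambiguity. Twenty-five hours gives twelve rows of travel even at half speed. If nuclei move faster, they lose the protein earlier, so a normal count still covers the interval she cares about, although an abnormal count could reflect an earlier role.

The 13-hour result alone therefore carries a real risk of overstating how early these nuclei lost the protein. She should add a 25-hour treatment with age-matched controls, and make the mid-pachytene claim if that also gives six foci at the scored position.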